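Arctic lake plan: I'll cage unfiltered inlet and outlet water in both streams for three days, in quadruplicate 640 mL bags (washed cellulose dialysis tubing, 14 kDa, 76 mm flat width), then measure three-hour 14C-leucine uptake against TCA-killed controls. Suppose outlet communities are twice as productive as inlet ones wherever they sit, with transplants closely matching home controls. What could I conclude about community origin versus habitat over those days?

Dialysis tubing retains bacteria, grazers, particles and large molecules while exchanging heat, inorganic nutrients and small organic substrates with the stream. A transplant tests habitat only if that exchange is fast compared with the incubation. If it took many days, each community would still be living in its home water, and origin would appear to win by default.

A 76 mm flat width gives a cylinder about 4.8 cm across, so 640 mL has roughly 530 cm² of membrane, or 1.2 cm of water per unit area. Taking a rough permeability of 0.1 to 0.4 cm per hour for small solutes in cold water gives an exchange time of about 3 to 12 hours. The current renews water outside and jostles the bags, helping mix their contents. Three days therefore allows around six or more exchange times, and temperature adjusts faster still. The bacteria experience the host stream's temperature and small solutes for most of the incubation, so slow exchange is a poor explanation for a fully preserved twofold gap.

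I could conclude that, over these three days, bacterial production followed community origin, with little detectable effect of the surrounding habitat. Outlet communities kept their twofold advantage in the inlet, and inlet communities gained nothing measurable from the outlet. Origin here means the whole enclosed assemblage, including its cell numbers and retained material, and the conclusion applies to leucine incorporation over this period.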